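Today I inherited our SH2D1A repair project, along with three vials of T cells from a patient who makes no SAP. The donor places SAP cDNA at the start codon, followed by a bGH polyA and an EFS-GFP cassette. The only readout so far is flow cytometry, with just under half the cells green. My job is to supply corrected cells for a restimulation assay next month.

Most people would sort the green cells and call them corrected. But EFS drives GFP independently, and may suppress the native promoter despite the polyA, leaving essentially no SAP. Evidence for this is limited, so I will stain for SAP alongside healthy and unedited cells. I will divide the background-corrected SAP-positive fraction by the green fraction and trust GFP only near one. If SAP is missing despite correct integration, I will rebuild as cDNA without its stop codon, P2A and GFP, with no internal promoter, so one message makes both proteins.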